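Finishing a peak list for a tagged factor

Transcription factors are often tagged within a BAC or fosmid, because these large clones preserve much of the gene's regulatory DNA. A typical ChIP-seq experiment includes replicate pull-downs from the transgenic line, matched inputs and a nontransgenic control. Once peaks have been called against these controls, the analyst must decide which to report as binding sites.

First set aside every peak within the clone's full source interval, including flanking genes. Transgene reads align there, and the added copies probably lift background over the calling threshold. Input subtraction preserves that inflation, the nontransgenic control lacks it, and replicates repeat it. This tiny region can supply a quarter of a short list, although evidence on how often is thin, so compare its peak density with its flanks. Derive the motif from outside peaks, then reinstate individual calls only with independent support, such as a strong, locally uncommon match near a summit. Report the rest as unresolved.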